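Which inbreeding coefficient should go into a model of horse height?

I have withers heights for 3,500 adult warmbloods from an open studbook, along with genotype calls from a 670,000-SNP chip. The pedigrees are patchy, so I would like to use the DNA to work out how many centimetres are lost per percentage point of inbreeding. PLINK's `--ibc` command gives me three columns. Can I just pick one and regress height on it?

I would use a different quantity, F_ROH, which measures how much of each horse's genome lies in homozygous runs over 1.5 Mb.

Those columns score homozygosity at common markers, much of which is coincidental in an open studbook. The harmful recessives seem to be mainly rare, and long runs mark where they become homozygous through shared ancestry. With Fhat3 (F_UNI), the coincidental part dilutes your slope to about var(F_ROH)/var(F_UNI) of the F_ROH slope, however many horses you measure.

Start from unpruned, unimputed autosomal calls, requiring 5% minor allele frequency and 97% call rates for markers and animals. Run `--horse --homozyg --homozyg-kb 1500 --homozyg-snp 50`, then divide each horse's KB total by the equine autosomal length in kilobases. Regress height on that fraction, age, sex and ten or more principal components. One hundredth of the slope answers your question.

These are human thresholds and need revalidating for horses. Labs also disagree about the advantage, so put both coefficients in one model. F_ROH should dominate if rare alleles are responsible, whereas common causal alleles may favour Fhat3.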